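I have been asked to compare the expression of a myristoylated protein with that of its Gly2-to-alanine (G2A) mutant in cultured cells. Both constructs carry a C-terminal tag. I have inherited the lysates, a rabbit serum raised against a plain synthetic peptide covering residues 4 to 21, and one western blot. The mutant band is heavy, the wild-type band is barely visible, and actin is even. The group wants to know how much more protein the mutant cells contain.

Before measuring those bands, I need to know whether this serum sees both forms. I could get this very blot from equal amounts of protein, because a serum against an unmodified N-terminal peptide can be almost blind to the myristoylated form. Actin only tells me that I loaded similar amounts of lysate.

Does it help that Gly2 lies outside the peptide? I can't count on that, or on the serum being polyclonal. Most of its antibodies might share one epitope beside the fatty acid, which stays attached in SDS. That mechanism is untested, and the evidence for the effect rests on one antiserum, so I will check ours.

First, I need standards. G2A will be my unmodified one. I will purify the wild type and look for the extra 210 Da by intact mass, making sure that essentially no unmodified protein remains.

Second, I will blot dilutions of both with the serum and with anti-tag. A strong tag band with a weak serum band would point to masking.

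Third, I will look for nearby cysteines that could be palmitoylated, since G2A usually removes palmitate too. If there are any, I need cysteine mutants with and without G2A to separate the two lipids from the substitution itself.

Fourth, within the linear range, I will divide serum signal by tag signal and normalize to G2A. That gives r for the fully myristoylated standard and R for each sample. If r is near one, the serum measures total protein. If r is near zero, it reports unmodified protein, and my faint band may be just that minority. I could estimate that fraction as (R − r)/(1 − r), after testing the assumed additivity with known mixtures.

For now, the expression comparison will come from the tag.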